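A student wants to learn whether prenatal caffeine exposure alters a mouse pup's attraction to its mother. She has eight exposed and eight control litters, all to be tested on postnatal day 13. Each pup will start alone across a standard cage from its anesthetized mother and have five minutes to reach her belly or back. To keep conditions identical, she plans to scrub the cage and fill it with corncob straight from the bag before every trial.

**1. What might the pups do, and how would that affect her conclusion?**

Most may freeze, probably because the clean floor is unfamiliar and the mother's scent is not enough to overcome that. With both groups near the time limit, a real caffeine effect could disappear. Alternatively, an effect on fear could be mistaken for an effect on attachment.

**2. How should she prepare the cage instead?**

She should save soiled bedding from each litter's home cage and combine 30 cc of it with 100 cc of clean corncob per trial, which is about 23% soiled by volume. An even layer makes the whole floor familiar without luring pups to one spot. Every pup gets a new portion of its own litter's mixture in a cleaned, dried cage.

**3. How can she tell whether the preparation works?**

Because the ratio has little comparative evidence behind it, she should first watch untreated pups from several litters and confirm that most walk off and reach the mother. If they remain motionless, she should adjust the bedding before considering a longer trial.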